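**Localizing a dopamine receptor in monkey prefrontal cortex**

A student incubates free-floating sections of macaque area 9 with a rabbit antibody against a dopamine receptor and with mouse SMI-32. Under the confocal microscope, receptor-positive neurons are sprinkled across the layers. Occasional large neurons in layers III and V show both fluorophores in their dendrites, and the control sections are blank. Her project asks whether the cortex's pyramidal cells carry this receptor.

Because most SMI-32-positive neurons are pyramidal, it is tempting to answer yes. However, a subset selected by receptor staining need not resemble the majority. SMI-32 also marks the dendrites of some large multipolar cells, probably interneurons, and a receptor confined to interneurons would single out exactly these. Blank controls cannot reveal the mistake, since both antibodies are binding correctly. Nor is size a guide, because larger cells generally stain more strongly with SMI-32.

The student should record "large SMI-32-positive neurons of undetermined type," avoiding even "putatively pyramidal," and work through five steps. The second and third carry the most weight.

1. **Inspect the whole receptor-positive population.** Scattered multipolar cells among unstained pyramidal neurons suggest that the large exceptions are also interneurons.
2. **Establish shape.** Trace each double-labeled dendrite through the stack to its origin. Accept pyramidal shape only when a pyramidal soma gives off a dominant apical dendrite toward the pia. Classify cells with several similar radiating dendrites as multipolar, and leave isolated segments unscored.
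3. **Use an independent marker.** Label more area 9 sections for the receptor and neurogranin or CaMKIIα. True pyramidal expression should produce overlap here too.
4. **Preserve sensitivity.** Use the same receptor antibody and protocol. If a clash of host species forces a substitution, verify that the large cells are still detected before trusting a lack of overlap.
5. **Look for inhibitory markers.** Apply GAD67 and a subtype marker such as parvalbumin, ideally alongside SMI-32. Some interneurons have no detectable somatic GAD67, so its absence settles nothing.

She may write "pyramidal" if shape and the independent marker both favor it, or "multipolar neurons, probably interneurons" if both oppose it. Conflicts remain unresolved, and "GABAergic" requires direct labeling.

This caution rests on sparse, qualitative observations in macaque prefrontal and cingulate cortex, so each target needs its own test. The shape criteria do not apply to subcortical nuclei.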